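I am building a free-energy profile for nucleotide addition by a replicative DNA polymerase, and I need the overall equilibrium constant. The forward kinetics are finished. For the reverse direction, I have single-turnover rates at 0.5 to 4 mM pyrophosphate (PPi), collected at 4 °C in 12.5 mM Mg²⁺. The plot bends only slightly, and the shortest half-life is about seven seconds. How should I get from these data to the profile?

Extend the reverse titration toward 12 mM before calculating the profile, keeping PPi and Mg²⁺ apart until time zero. Your nearly straight plot constrains kmax/Kd,app, which helps fix the overall equilibrium, but the individual steps need the two constants separately.

Although Mg-PPi is soluble only to around 5 mM, it takes roughly 30 seconds to precipitate, enough for several of your half-lives.

1. Time the onset of turbidity in your buffer, since that estimate comes from one system.
2. Confirm that PPi does not bind without metal, then add it to magnesium-free enzyme–DNA.
3. Start with Mg²⁺ plus 20 µM unlabeled dNTP matching the radiolabeled primer terminus, and quench before clouding.
4. Fit single exponentials, then k = kmax[PPi]/(Kd,app + [PPi]).

Do not rescale the rates by calculated metal occupancy. If nucleotide release is limiting, somewhat slower chemistry barely shows, and the correction would distort your energies. Should early rates drop at high PPi, repeat with extra Mg²⁺.

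Finally, fit both directions globally, including translocation, to turn apparent constants into intrinsic ones. Apply ΔG° = −RT ln K to each step.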